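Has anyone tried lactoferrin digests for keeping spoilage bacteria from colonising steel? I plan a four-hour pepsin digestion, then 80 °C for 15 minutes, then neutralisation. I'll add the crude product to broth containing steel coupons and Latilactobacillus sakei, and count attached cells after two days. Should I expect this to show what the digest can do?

Best answer: Look at the point where you heat a complex mixture and carry on as though it were unchanged. Its least stable activities can disappear there without any loss of material. Blood plasma does this: once heated, it no longer triggers some of the gene responses that it normally produces in feeding mosquitoes.

Your coupons, like those mosquitoes, will report only on what survived. I'd suspect too little protection, which could put you off a useful treatment.

For growth inhibition of this species, a heat stop can make the digest around twenty times weaker than a pH stop. Lactoferricin's tolerance of heat doesn't cover the other fragments that may be involved. The evidence is slim, and attachment may behave differently, so check.

Divide each of several digests in half. Heat one half, and bring the other gradually to pH 8.0 with 1 M NaOH. Match pH and salt, then run dilutions on coupons. If the unheated halves consistently work at fourfold lower doses or better, adopt the pH stop.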